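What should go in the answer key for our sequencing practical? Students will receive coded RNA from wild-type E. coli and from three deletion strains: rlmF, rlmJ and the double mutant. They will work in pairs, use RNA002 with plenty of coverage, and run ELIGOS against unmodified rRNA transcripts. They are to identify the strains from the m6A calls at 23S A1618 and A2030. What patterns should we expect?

Best answer. The exercise turns two molecular differences into a code, which works only if the instrument can read both. Where one marker is invisible to begin with, samples differing only in that marker collapse into one group.

You might expect four patterns, but you will probably get two. RlmJ's product, m6A2030, is normally called, while RlmF's product, m6A1618, normally isn't. Wild type and the rlmF mutant should both show A2030 alone, and the rlmJ and double mutants should show neither. Students would then label wild type as an rlmF mutant, and the rlmJ strain as the double.

You couldn't have deduced this from the modification, which is the same at both positions, and there is no established explanation. Experience also differs among labs, so rehearse with your wild type, using the class's exact pipeline, before printing the key.

Give students that labelled wild-type dataset, and have them interpret a missing call only where it contains one. If the usual pattern holds, award marks for "candidate loss of RlmJ methylation" when A2030 disappears, and for "undetermined" at A1618. The three m5C sites and m4Cm1402 will probably be undetermined too. To separate all four strains, add a PCR for the rlmF deletion or a SELECT assay at A1618.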